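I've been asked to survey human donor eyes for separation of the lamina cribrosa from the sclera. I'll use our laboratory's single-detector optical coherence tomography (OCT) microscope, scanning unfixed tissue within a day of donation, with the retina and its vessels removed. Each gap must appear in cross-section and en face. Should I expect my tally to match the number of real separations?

Retinal vessel shadows are the obvious worry, but those vessels will be gone.

What bothers me is that my two views are cuts through one dataset. If something goes missing during collection, it is missing from every presentation, and agreement only makes me surer of the error. People reconstructing ancestral proteins have this trouble: too few sampled sequences can date a mutation too early, and alternative reconstructions from those sequences carry the same bias.

For me, the incomplete sample is the light itself. The microscope sees only the component that matches its reference polarization. Collagen can change that polarization, so I could get darkness in both views with the tissue still joined. That would push my tally upward, and I might blame disease or dissection.

In living patients, birefringent sclera is known to be able to produce a false disinsertion this way. I only suspect it in excised tissue on this microscope, so I need a direct test. I'll borrow a polarization-diversity system, balance the channels, and find each gap in the polarization-dependent image first, so that a wrong slice can't pass for a vanished gap. Then I'll view that slice polarization-independently, where an artifact should fill in. Anything I can't check goes down as a suspected defect, birefringence artifact not excluded.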